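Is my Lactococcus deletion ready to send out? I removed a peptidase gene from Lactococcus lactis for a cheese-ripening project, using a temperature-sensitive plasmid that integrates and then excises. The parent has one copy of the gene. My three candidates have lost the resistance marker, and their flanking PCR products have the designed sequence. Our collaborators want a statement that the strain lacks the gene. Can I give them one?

Run one more PCR first. You have shown that the gene has left its usual address and that the marker is gone, but your statement would cover the whole genome.

In Bacillus subtilis, clones made with pMAD can gain a copy of the target at another locus, even from a single-copy parent. Such a clone would pass your tests. This rests on a brief observation and does not establish that Lactococcus does the same, but checking your strains costs little.

Place both primers entirely within the stretch you removed. Stay away from the homology arms, any remaining coding ends and sequence shared with other peptidase genes. Run the candidates beside parental DNA and a no-template reaction, and amplify a housekeeping gene from each candidate preparation.

You want the internal band in the parent alone and the housekeeping band in every candidate. An internal band in a candidate could mean a displaced copy, mixed culture or contamination, so restreak, extract fresh DNA and repeat. Discard anything that stays positive. Confirm plasmid loss by backbone PCR too, then send a clone that passes.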